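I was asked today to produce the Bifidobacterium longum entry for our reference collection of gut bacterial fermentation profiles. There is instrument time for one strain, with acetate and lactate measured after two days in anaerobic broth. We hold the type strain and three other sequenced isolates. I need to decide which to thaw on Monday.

Above all, I must establish that both pathways work in the very strain I pick. I will align each candidate's genes, including acetate kinase and lactate dehydrogenase, against other B. longum genomes, looking for stops, frameshifts and truncations. Then I will confirm secretion in triplicate, subtracting uninoculated broth. Type status only breaks ties. Gardnerella vaginalis is my reminder: its type strain, ATCC 14018, has an interrupted pyruvate formate-lyase gene and yields no detectable formate, while UPII 315-A secretes it. A similar defect here could erase a product from our entry.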